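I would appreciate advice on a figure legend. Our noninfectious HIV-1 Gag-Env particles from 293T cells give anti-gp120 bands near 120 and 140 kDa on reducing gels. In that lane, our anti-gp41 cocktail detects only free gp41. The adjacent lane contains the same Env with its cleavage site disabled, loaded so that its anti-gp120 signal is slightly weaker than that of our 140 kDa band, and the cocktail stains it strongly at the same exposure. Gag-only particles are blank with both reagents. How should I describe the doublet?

You can describe it as two forms of gp120, most likely differing in glycosylation, and say that uncleaved Env was not detected.

That reading becomes unsafe when the only proof that a cocktail works is its staining of free gp41. Such reagents can overlook gp160, which may run as low as 140 kDa. One would then regard the upper band as likely precursor and probe it with an antibody to the membrane-proximal external region.

Your adjacent lane removes that concern. It shows that this cocktail recognizes the uncleaved form of this very Env, on the same membrane, at a load slightly below that of the band in question. If your 140 kDa band were mainly precursor, it would have stained too. You need no further antibody to write the legend.

Show the two blots with all three lanes, bracket the doublet as gp120, and mark free gp41. State that the Env detected in the preparation is predominantly cleaved, and mention how the cleavage-defective lane was loaded. Avoid "completely cleaved," since any blot can miss traces.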